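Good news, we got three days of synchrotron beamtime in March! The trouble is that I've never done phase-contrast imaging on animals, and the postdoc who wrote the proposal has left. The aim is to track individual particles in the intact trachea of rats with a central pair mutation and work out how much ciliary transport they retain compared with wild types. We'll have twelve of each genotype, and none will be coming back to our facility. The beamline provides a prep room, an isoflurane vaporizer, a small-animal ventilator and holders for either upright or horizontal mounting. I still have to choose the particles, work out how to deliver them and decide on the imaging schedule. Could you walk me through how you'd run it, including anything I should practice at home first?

I'd take the main measurement immediately after euthanasia, while cilia still beat. Even quiet breathing can move mucus and make mutants look nearly normal. You can't subtract that as background, because airflow contributes most when cilia fail. The effect is uncertain across mouse setups and may differ in rats, so pilot both genotypes before and after death.

Keep them horizontal, to limit gravity effects, and at 37°C throughout. Contact the beamline scientist now about animal approvals, including euthanasia in the holder, shipping and acclimatization.

Start with high-refractive-index glass beads around 20 to 30 µm, which show up much better than polystyrene. Puff a sparse, dry dose through an oral cannula, keeping its tip above the imaging field. A few microliters of suspension is the fallback, although liquid disturbs transport.

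Try roughly 25 keV, 5 µm pixels, a meter of propagation and 10 to 50 ms exposures. Begin with rats breathing spontaneously on 1.5 to 2% isoflurane in humidified gas, triggering at end expiration and logging breathing rate. Take a baseline, deliver beads, then record 20-second bursts every three minutes for about 15 minutes, shuttering between them. Give an injectable overdose, confirm death, add fresh beads and immediately record bursts every minute for 15 minutes. Then fix the trachea.

Analyze moving fraction, direction and speed per rat. Retained transport is mutant net velocity as a percentage of wild type, both after death, counting stationary beads.

Reserve the first half day for setup with a cadaver, then allow an hour per animal, alternating genotypes.

At home, rehearse intubation, dosing and positioning until they take ten minutes, opening tracheas to check deposition. Confirm that wild types transport your beads at close to the live rate after death and that mutants tolerate anesthesia, since their noses may be obstructed. Bring two helpers and keep the beads desiccated, because damp ones clump.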